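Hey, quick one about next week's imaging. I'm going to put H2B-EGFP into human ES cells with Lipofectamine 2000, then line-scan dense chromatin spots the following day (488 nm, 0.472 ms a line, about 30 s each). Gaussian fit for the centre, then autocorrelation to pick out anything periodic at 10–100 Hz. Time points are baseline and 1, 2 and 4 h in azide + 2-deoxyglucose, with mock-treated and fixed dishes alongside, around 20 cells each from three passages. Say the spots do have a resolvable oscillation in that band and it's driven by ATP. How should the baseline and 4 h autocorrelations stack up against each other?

The baseline autocorrelations should show a damped ripple, with peaks spaced at the oscillation period, somewhere between 10 and 100 ms. By 4 h that ripple should be much weaker or gone, leaving the zero-lag noise spike and a smooth decay from any remaining thermal motion.

You're sampling at about 2.1 kHz, so even 100 Hz gets 21 points per cycle, and 30 s covers 300–3,000 cycles. Azide blocks respiration and 2-deoxyglucose inhibits glycolysis, so four hours should be ample to starve an ATP-driven process.

ATP depletion also compacts chromatin, which could change spot brightness and fitting precision. However, random fitting error is essentially uncorrelated between lines, so it would have to grow enormously to bury a resolvable rhythm over that many cycles, and compact spots are usually no harder to locate.

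The mock-treated cells should keep their ripple at 4 h, while the fixed dishes give you the instrument's background. Compare ripple amplitudes cell by cell and summarize by passage, since averaging curves with different periods would blur them.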